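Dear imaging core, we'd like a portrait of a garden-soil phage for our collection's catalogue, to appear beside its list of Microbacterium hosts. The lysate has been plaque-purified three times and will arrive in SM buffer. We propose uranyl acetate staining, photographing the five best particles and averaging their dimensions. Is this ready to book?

Thanks for the details. Your plan lets a few chosen objects represent a population whose uniformity is assumed from its preparation. If there are two kinds, selection can hide one, and averaging can describe something that doesn't exist.

The catalogue could then show one phage beside hosts that belong to another, with an inflated host list and dimensions that fit neither. Two unrelated phages can still share a stock after three plaque purifications. How often, and why, remain unclear.

Please book a longer session, so that we can measure many intact particles without choosing favourites. We'll plot capsid widths and whole-tail lengths before taking means, allowing for contracted sheaths. Send part of the same tube for sequencing too, and request de novo assembly with all well-covered contigs returned. If both methods show two phages, we can provisionally assign each portrait to a genome, because tail length is roughly proportional to tape measure gene length. That works only for clearly different tails. Label the host list as the lysate's until those checks, and genome-specific PCR on plaques from each host, support a single phage.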